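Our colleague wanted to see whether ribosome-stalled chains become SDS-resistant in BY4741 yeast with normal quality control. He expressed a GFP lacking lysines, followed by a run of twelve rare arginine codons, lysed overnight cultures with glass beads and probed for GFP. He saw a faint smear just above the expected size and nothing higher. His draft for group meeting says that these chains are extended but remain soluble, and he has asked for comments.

The conclusion goes beyond what this reporter can show. Removing lysines protects stalled chains from Ltn1 and favours alanine-threonine (CAT) tailing, which probably explains his smear. However, GFP accumulates poorly without its lysines, perhaps because it misfolds. With an arginine-codon stall, its aggregates escape detection in plain extracts, so an empty upper lane is expected.

He should rebuild on the Protein A ZZ domain, which tolerates the substitutions. The construct needs an HA tag, arginine in place of every lysine, and then a hammerhead ribozyme and in-frame GFP with no stop between them. That combination produces conspicuous aggregates. The evidence is qualitative and does not separate carrier from stall trigger, so he should change both.

Before interpreting it, he should verify that versions terminating ahead of the ribozyme give comparable bands with and without lysines. Lysates should be cleared at about 1,000 g for five minutes, since 16,000 g pellets aggregates. On an anti-HA blot that includes the stacking gel, he should score the near-monomer smear and the much slower aggregate smear separately. Both should vanish in an RQC2 deletion.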